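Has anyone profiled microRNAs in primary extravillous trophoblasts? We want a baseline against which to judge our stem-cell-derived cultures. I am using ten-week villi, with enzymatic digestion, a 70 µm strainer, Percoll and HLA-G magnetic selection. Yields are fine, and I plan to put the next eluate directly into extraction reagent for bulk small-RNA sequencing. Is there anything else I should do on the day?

Put the eluate under a microscope and take out the large multinucleated bodies before you extract anything. Hoechst staining of a small portion will show you what to look for: several nuclei sharing one cytoplasm, alongside the smaller, single-nucleus cells you want. Spread the rest out in a dish, keep it cold and aspirate the big objects with a micropipette. Check several hundred objects afterwards, then wash and lyse.

Those bodies are torn-off syncytiotrophoblast. Many fit through a 70 µm strainer, Percoll does not reliably clear them, and they come off the magnet with your cells, showing weak HLA-G staining. Repeating the selection may just recover them again.

Because each contains far more material than one cell, even a few percent could distort your baseline. Your cultures might then seem deficient in microRNAs that really came from syncytium.

This carryover has not been widely characterized, so check its effect yourself by sequencing the removed material separately. Be cautious about assigning a microRNA to extravillous cells if it is abundant there and scarce in your cleaned sample.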